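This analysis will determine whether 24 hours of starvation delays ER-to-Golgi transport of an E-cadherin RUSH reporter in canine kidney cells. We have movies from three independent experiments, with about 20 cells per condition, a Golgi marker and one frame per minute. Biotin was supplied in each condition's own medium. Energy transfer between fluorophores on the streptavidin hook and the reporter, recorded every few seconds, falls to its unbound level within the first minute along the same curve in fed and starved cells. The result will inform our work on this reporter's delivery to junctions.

A RUSH arrival time contains the time taken for biotin to enter and free the cargo, as well as the journey itself. A treatment that slows release can therefore imitate an export defect in every RUSH cargo tested. Where release is unmeasured, or the claim concerns export generally, a second release mechanism and an untriggered endogenous cargo are needed. Both can appear normal in long-starved cells that still show a RUSH delay.

Here, the energy transfer recordings show that the reporter leaves its hook promptly and equally in both conditions. Our question also concerns this cargo alone. We will therefore use the standard RUSH analysis.

1. We will outline the Golgi in each frame from its marker, including the fragments that starvation produces.

2. We will measure background-corrected reporter intensity G within that outline until it peaks. Gbaseline will be the value before biotin, and Gmax will be the peak.

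3. For each cell, we will fit (G − Gbaseline)/(Gmax − Gbaseline) to 1 − exp(−kt), counting time from biotin addition, and calculate the half-time as ln(2)/k.

4. If the residuals show an initial delay, we will include a lag term in both conditions and report it separately.

5. We will calculate a starved-to-fed half-time ratio within each experiment. We will then take the mean and 95% confidence interval of the three log ratios and convert them back to the ratio scale.

An interval lying wholly above one will support slower transport of the E-cadherin reporter. If the interval includes one, we will state the range of effects that remains compatible with the data. The conclusion will name this reporter, these cells and this duration of starvation, and it requires no additional trafficking assay.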